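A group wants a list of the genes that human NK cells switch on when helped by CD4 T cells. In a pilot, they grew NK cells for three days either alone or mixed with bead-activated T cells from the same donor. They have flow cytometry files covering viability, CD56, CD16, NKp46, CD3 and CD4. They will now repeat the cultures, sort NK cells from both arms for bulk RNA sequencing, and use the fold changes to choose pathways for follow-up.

The natural first choice is to sort CD3−CD56+ cells from both arms. To see what that would measure, consider how the cells get their staining.

An NK cell contacting an activated T cell can acquire its CD3, and may also become CD4-dim. Help depends on contact too, so these cells are probably enriched for responders.

Let f be the fraction of NK cells that acquire CD3. For a given gene, let H be their mean expression, U that of the remaining NK cells, and C that of controls. Assuming similar RNA content per cell, the true fold change is [fH + (1 − f)U]/C. A strict sort returns U/C, missing f(H − U)/C. Since f can range from several percent to over a third, genes induced mainly in those cells could drop off the list. Deeper sequencing cannot restore them.

The sort must therefore identify cells by their origin.

1. Label NK cells with CFSE before mixing, in both arms, and include T-only wells.
2. Stain with the pilot panel, break up conjugates with EDTA and pipetting, and gate live singlets tightly.
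3. Collect dye-positive cells with NK markers, allowing for dye dilution.
4. Inspect CD3 against CD4 last. Keep negative and dim cells, and reject events as bright as T cells in the same well. A boundary taken from NK-only controls would remove the cells you need.
5. Estimate f for each donor as 1 − (strict count/inclusive count).
6. Aim for at least 95–98% NK cells by label or markers, with under about 0.5% T cells or conjugates, because their RNA would also distort the list.

The expression bias is a reasoned expectation with little direct evidence. Test it by sorting some CD3-dim NK cells separately. Confirm single cells by microscopy, check that CD5, CD4 and CD40LG transcripts are far below those of sorted T cells, and compare candidate genes with the CD3-negative fraction.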